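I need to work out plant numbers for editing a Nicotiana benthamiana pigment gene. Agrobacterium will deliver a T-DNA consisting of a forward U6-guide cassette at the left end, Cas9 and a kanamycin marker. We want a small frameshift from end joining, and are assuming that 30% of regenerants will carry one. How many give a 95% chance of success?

A promoter in just one position catches my eye, since a part tested in one arrangement may behave differently in another. On knock-in donors, U6 can be useless on the left and helpful reading backward from the right, for unknown reasons, so both ends need testing before anyone budgets plants.

That effect concerns a promoter on a repair template, though, and we have no template. Our U6 simply makes the guide, and end joining makes the mutation.

I'll keep the construct and calculate as usual. Dividing ln(0.05) by ln(0.70) gives 8.4, so I'll regenerate at least nine independent plants and sequence the target in each.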